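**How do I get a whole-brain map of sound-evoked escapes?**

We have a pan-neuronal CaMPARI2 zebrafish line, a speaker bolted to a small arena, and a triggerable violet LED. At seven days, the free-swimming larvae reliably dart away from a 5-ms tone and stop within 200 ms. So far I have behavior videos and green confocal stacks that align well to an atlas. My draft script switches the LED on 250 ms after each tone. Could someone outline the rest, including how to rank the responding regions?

**Best answer**

Change the LED onset to 750 ms before you do anything else. It seems natural that convertibility would peak immediately and then decay, but brief bursts tend to label best when light starts about 500-750 ms after the stimulus. At 250 ms, expect more scatter between fish and perhaps only half to two-thirds of the enrichment in your best hindbrain regions. The likely, though unproven, reason is that calcium accumulation and the indicator's switch into its convertible form both take time.

Not every lab sees the same benefit, and the range rests on one behavior in one line, so begin by checking it.

1. Select your benchmark regions in advance. Using the steps below, pilot 250, 500, 750 and 1,000 ms with about ten larvae apiece, and adopt the onset with strong, reproducible enrichment.
2. Use 250-ms pulses at 405 nm, with 750 ms as the default onset. If you need a narrower window, use 125-ms pulses at 625 ms and accept smaller fold changes.
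3. Deliver about 100 pairings, since a few long exposures make noisier maps. Aim for 12.5-25 s of total light at about 1.1 W/cm², measured at the arena.
4. Leave about 45 s between tones. Some habituation will still occur.
5. Give controls the same tones and light, with each pulse finishing at tone onset. This matches slow changes in behavioral state, which light alone would miss.
6. Register the stacks and compute each region's red/green ratio, R. Calculate log2(R / median control R) for every region in every fish, and rank the regions by those scores.

Because larvae see the flash, verify that both groups escape equally often. Also confirm that your target cells are green, as pan-neuronal lines can miss Mauthner cells. Auditory and reticulospinal regions should land near the top. If they look faint and erratic, revisit the onset before increasing the dose.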